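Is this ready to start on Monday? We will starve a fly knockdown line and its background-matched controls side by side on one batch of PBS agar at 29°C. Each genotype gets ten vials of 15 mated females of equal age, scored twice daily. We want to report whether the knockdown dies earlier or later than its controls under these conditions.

Whenever a treatment removes several necessities together, I check whether time of death is being credited to just one. Saline agar takes away trace metals along with food, and for unknown reasons flies can die on it before their energy stores require. That spoils an estimate of how long reserves can last.

Your claim, though, is a comparison between matched groups under one stated condition, and conventional starvation medium remains suitable for that. Run it as written. Mix the vial positions, transfer every second day, score blind, and report the difference as survival of mated females on PBS agar at 29°C.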